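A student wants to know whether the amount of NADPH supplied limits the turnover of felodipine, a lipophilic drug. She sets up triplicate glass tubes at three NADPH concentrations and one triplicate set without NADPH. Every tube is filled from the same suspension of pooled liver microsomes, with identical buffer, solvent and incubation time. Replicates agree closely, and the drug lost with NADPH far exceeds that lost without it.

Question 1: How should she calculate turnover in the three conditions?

Use the single no-NADPH set as the control for all three. Percent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent, reported with its replicate scatter.

Question 2: When would sharing a control be misleading, and does that apply here?

It can mislead when the control comes from a different microsome preparation. Preparations may differ by tens of percentage points in non-metabolic loss of a hydrophobic drug, even in glass at equal protein. A borrowed control can then produce all the apparent turnover and cannot justify even a tentative figure. Her tubes all came from one suspension, so the control already belongs to the preparation being tested.

Question 3: Must she measure metabolites before comparing the conditions?

No. Metabolites become the main readout when background loss or scatter rivals depletion, and hers are both small by comparison. She can compare the three depletion values as planned. To express them as rates, she would also need early samples establishing the linear interval.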